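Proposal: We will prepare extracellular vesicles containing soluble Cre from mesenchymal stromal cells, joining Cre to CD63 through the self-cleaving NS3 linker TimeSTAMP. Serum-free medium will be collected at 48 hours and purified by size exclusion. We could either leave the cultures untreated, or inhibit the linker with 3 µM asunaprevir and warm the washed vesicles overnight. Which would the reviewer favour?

Review: Contamination with bovine vesicles is the customary objection, but your medium contains no serum. My concern is that the second option postpones a reaction until its product has left the cell. Washing away an inhibitor doesn't guarantee that activity returns inside an isolated particle. Here that could leave Cre tethered to CD63, in a batch that looks well loaded but holds little soluble enzyme.

In HEK293-derived cells, vesicles made with asunaprevir stay almost wholly uncleaved despite washing and days of warming, for unknown reasons. Untreated cells do yield vesicles with free Cre, apparently because some fusion is sorted before it is cut. I suspect that stromal cells will behave similarly.

Please omit the drug throughout, keeping one 3 µM culture as a reference. Blot equal particle numbers from both, before and after 24 hours at 37 °C. Unless warming adds free Cre, treat cleavage as finished at isolation, and use or freeze the vesicles straight away.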